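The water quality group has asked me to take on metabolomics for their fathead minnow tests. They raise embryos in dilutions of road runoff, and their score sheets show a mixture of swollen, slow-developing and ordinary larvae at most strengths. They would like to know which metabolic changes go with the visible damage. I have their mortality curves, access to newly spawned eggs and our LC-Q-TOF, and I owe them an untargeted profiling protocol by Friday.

My biggest decision is to make each replicate one scored larva. Pooling would feel safer, but it would blend damaged fish with others that may resemble controls. It may not improve coverage either, since one zebrafish larva can yield as many filtered features as ten. The evidence is narrow, other labs' results are mixed, and minnows need their own check.

1. I will pilot one, two and ten larvae per tube, pooling later only if singles clearly lose filtered features or metabolites we need.
2. I will choose about three strengths causing 1–20% lethality, also weighing severe effects such as failed hatching.
3. I will expose about 16 embryos per strength in individual wells, alongside same-clutch controls. Survivors get scored and frozen separately, and I will analyze 8–12 per condition, spanning normal and abnormal.
4. I will freeze-dry each, bead-mill it in 500 µL of 80% isopropanol and centrifuge. Starting injections are 20 µL for reversed-phase and 4 µL for HILIC, in both polarities.
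5. Spare controls will form a pooled reference, diluted to one larva equivalent. Every batch gets blanks, about five reference aliquots and a 50–200% dilution series.
6. I will keep features with a reference median at least 2.5 times the blank median, a positive dilution slope with R² above 0.64, reference relative standard deviation below 60%, and detection in at least 80% of dilution and biological samples. Losing over nine tenths would not surprise me.
7. I will divide each intensity by its batch's reference median, then by the same-clutch control median.

Finally, I will label phenotypes on a principal component plot, inspecting later components if severe damage dominates the first. If increased features dwindle at higher strengths while decreased ones multiply alongside severe delay, I will suspect general toxicity and interpret a weaker exposure. None of this establishes causation.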